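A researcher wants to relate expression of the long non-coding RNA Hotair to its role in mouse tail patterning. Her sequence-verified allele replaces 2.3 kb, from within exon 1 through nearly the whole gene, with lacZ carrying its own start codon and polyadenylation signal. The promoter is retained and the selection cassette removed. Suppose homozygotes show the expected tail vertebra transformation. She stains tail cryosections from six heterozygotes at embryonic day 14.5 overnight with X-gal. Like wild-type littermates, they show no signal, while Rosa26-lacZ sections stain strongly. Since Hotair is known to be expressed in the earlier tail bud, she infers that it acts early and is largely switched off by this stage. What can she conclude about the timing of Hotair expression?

The observation is an absence of β-galactosidase activity. To become a statement about timing, it requires both that the stain works and that this allele makes enzyme whenever Hotair would normally be transcribed.

Strong Rosa26-lacZ staining shows that the processing and reagents preserve and detect the enzyme. Six embryos make an individual failure unlikely, and overnight incubation favours sensitivity. Sequence verification excludes a construction error, while removal of the selection cassette excludes interference from its promoter. None of these shows that lacZ is productively expressed from the Hotair locus.

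The retained part of exon 1 preserves the transcription start, but it also becomes the 5′ leader of the lacZ message. Ribosomes normally scan from the cap and initiate at the first suitable AUG. A non-coding RNA has been under no pressure to keep that route clear, so upstream AUGs or stable structures could prevent them from reaching lacZ. Giving lacZ its own start codon does not overcome this. The allele could therefore be transcribed normally and yield little or no enzyme.

The deletion likewise has a second effect. Besides eliminating the RNA, it removes 2.3 kb of DNA that may contain regulatory elements, along with splicing signals that can aid expression. Retaining the promoter does not guarantee the original pattern or level of transcription.

The homozygous phenotype resolves neither problem, because it depends on loss of the native sequence and would arise whether or not the reporter worked. It is compatible with an early role, since vertebral identity is assigned early, but an early role does not imply later silence. Known tail bud expression does not validate the reporter either, as it concerns the native RNA. The apparent decline compares RNA at one stage with an untested enzyme reporter at another, and a reporter that never works would give exactly the same result.

She can conclude only that this allele gives no detectable X-gal signal in the sampled tail sections at day 14.5, which leaves the timing of Hotair expression unresolved. The next step is in situ hybridisation for native Hotair RNA in wild-type day 14.5 tails, with earlier tail buds processed alongside as the positive control.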